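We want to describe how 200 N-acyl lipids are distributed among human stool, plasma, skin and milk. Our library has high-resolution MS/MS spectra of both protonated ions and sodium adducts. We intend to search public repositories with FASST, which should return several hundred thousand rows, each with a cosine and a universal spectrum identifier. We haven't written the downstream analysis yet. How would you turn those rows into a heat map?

Start by asking what each score was calculated from. Searching an enormous collection quickly often means comparing sketches of its entries, and a sketch probably omits some of what would expose a wrong match. In FASST those sketches are simplified spectra. A molecule with the same headgroup fragments as your lipid can score well despite having many other peaks that don't fit. Taken at face value, the rows could overstate your counts, possibly tenfold, and place lipids in body sites where the raw data give them no support.

Build the analysis so that FASST proposes candidates and every one is rescored before it is counted. Send each identifier to a spectrum resolver, leaving out hits that cannot be retrieved. Compare the unfiltered spectrum with your query, pairing peaks one-to-one within 0.02 Da and scaling intensities consistently. Unpaired peaks must stay in the cosine's denominator, since that is how they count against a match.

Retain raw cosines above 0.7 with three or more matched ions, and tune those limits on borderline mirror plots. Your sodium adducts may offer only two ions and will then need manual review. Log survival separately for each query, as one correction factor won't cover uneven losses. Finally, add the body site metadata and draw the heat map from the surviving putative matches, stating whether each cell counts spectra or samples.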